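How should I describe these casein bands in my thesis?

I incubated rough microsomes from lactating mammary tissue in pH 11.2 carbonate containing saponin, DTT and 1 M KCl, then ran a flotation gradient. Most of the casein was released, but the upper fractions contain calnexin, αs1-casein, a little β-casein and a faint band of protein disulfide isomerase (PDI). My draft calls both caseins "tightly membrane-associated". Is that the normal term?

Your blot does not support that claim yet. PDI is a soluble luminal protein, so its presence indicates that the microsomes were not fully emptied. Harsh as your mixture sounds, it leaves some contents in casein-rich organelles, and flotation carries part of them upward. Surviving aggregates or trapping inside vesicles might explain this, though neither is proven.

For now, write that the caseins remained with floating membranes after carbonate treatment, possibly because extraction was incomplete. Then repeat the experiment under conditions that both permeabilise the membranes and take casein micelles apart.

The change that matters is the buffer. Use 25 mM HEPES-KOH pH 7.4 with 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Resist adding extra Tween, because at 1% you start losing membrane-associated αs1-casein.

Working at 4°C with protease inhibitors, dilute 100 µg of untreated microsomal protein five- to tenfold in it, ending at 250 µl. After 30 minutes, pellet at 110,000 g for an hour and set the supernatant aside. Wash for 15 minutes with 10 mM HEPES pH 7.4 and pellet again.

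Next, suspend the membranes in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Adjust to 60% sucrose with 1.5 ml of an 80% stock made in that buffer. Cover with 2 ml of 40% sucrose and then 0.5 ml of 10%, as these membranes rise poorly in ordinary 5–40% gradients. Spin for 15 hours at 35,000 g and take 1 ml fractions downward from the surface. The top three hold the floating membranes.

Blot the whole gradient, pellet and supernatant against an unpermeabilised control. Look for floating calnexin and essentially complete PDI release. In rat, β-casein should disappear from the gradient while some αs1-casein stays afloat. Those controls matter because the improvement is supported only qualitatively, and only in rat. Also avoid concluding that a released casein never binds weakly in vivo.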